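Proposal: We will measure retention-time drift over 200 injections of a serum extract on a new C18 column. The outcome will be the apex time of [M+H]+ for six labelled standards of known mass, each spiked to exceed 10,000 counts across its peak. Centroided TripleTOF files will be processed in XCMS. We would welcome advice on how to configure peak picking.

Review: Automatic peak picking sets a minimum signal, and such minimums remove weak but real cases wholesale. On this instrument, centWave's default prefilter of three scans at 100 can discard most adducts and fragments. That matters when CAMERA must combine related ions to deduce an unknown mass.

Those losses may well occur in your files, but they cannot change your answer. You already know the six masses, and you are timing ions a hundred times above the threshold. Deleting a sodium adduct's trace does not move the protonated ion's apex. Use centWave with the default prefilter and a suitable peak width, match the six ions by m/z, and plot their unaligned retention times against injection number.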